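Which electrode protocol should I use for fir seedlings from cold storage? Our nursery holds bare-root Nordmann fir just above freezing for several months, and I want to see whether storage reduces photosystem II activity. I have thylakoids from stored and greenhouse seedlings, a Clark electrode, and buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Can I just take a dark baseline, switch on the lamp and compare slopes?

Best answer: Run paired aliquots with and without nitrogen purging first. Pine and spruce thylakoids consume oxygen when lit. In pine this persists with your acceptors, increases after cold acclimation and can reverse the trace. If fir behaves similarly, you would mistake extra uptake for storage damage, and your dark baseline would never show it.

For the purged run, bubble nitrogen through the buffer in the closed, calibrated chamber until oxygen reads zero. Inject the thylakoids with the lamp off, and bubble back down to zero, which takes around ten seconds. That second stage removes the oxygen you just injected. Turn off the gas, seal bubble-free and immediately give one minute of light.

Use the early linear slope, as evolved oxygen can revive uptake. Drift-corrected nmol/mL/min × chamber mL × 60 ÷ µg chlorophyll gives net µmol O₂/mg chlorophyll/h.

Purging has only modest support, from Scots pine, so let your pairs decide. If the air traces run lower or turn downward, use purged measurements for every sample, including the greenhouse controls.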